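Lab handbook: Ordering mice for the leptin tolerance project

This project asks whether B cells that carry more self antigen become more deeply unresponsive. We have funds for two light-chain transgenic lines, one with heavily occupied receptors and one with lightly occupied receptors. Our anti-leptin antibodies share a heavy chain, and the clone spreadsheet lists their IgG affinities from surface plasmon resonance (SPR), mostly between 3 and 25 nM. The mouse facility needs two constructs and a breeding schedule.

Assign the "high" and "low" labels from measurements on B cells before ordering anything. Soluble affinities can put receptors in the wrong order, even for a monomer at equal receptor density, and swapped labels would invert our conclusion about tolerance.

1. Transduce each light chain into IL-7-cultured marrow from RAG-deficient mice carrying the heavy-chain transgene. This matters most, because it tests the membrane form. Include a nonbinder to establish background.
2. Stain surface immunoglobulin with a Fab and apply one narrow gate throughout. The Fab avoids crosslinking, and the gate keeps expression differences from passing for binding differences.
3. Titrate singly biotinylated leptin from physiological levels to saturation. Include mouse leptin, since that is what the animals will encounter.
4. Repeat with unlabeled leptin and a noncompeting detection antibody to exclude effects of the label. Keep washes brief and equally timed, because antigen escapes during them. Subtract background and divide by the corrected saturation signal to obtain occupancy.
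5. Load labeled leptin, then add excess unlabeled leptin to block rebinding. Fit signal = background + amplitude × exp(−koff × t). The half-life, 0.693/koff, measures retention.
6. Choose two clones with clearly different occupancy at physiological leptin levels, supported by their half-lives. These values overrule the spreadsheet because they describe the receptor itself.
7. Preload with low-nanomolar biotinylated leptin, add avidin, and record calcium to confirm capture. Anti-IgM shows that the cells can respond. Avoid ranking by high-dose soluble antigen, which can favor a receptor that releases antigen faster.
8. Transfer cells into the intended strain, and stain spleen and draining nodes for bound endogenous leptin about a week later. Capture can depend on the host, so schedule breeding after this check.

Reversals are sparsely documented and unexplained. These steps may confirm the spreadsheet, but treat severalfold differences as unsettled until then.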